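A chaperone that stays with stalled ribosomes through a stringent wash is not necessarily on the nascent chain. Human ribosomes stalled on firefly luciferase and purified in high salt lose most of their 40S subunits but carry about one Hsp70 per five 60S subunits, regardless of chain length. This Hsp70 crosslinks to ribosomal protein eL24, far from the exit tunnel, with no detectable links to the chain. Reading such a signal as the remnant of a larger chain-bound pool risks reporting ribosomal background as cotranslational binding. Whenever you infer binding from co-purification with ribosomes, be alert to chaperone levels that stay flat across chain lengths.

One possible explanation is that the wash itself exposes a binding site: losing the 40S may leave part of eL24 flexible enough for Hsp70 to hold as a substrate. Alternatively, Hsp70 may already sit there before washing. Either way, locate the chaperone before interpreting its abundance. Start with a control; steps 2–4 are a workable follow-up, though not known to outperform other methods.

1. Immunoblot a short-chain complex, a long-chain complex and identically washed chain-free 60S for the chaperone and one protein from each subunit, with intact 80S as a reference. Similar chaperone levels per 60S with and without a chain indicate probable background.

2. Establish which particle you purified by mass spectrometry. Divide each protein's intensity-based absolute quantification (iBAQ) value by the mean for large-subunit proteins. Check that the chain is near one, and examine small-subunit proteins separately.

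3. Compare chaperone occupancy across several identically purified chain lengths, spanning unfolded and folded states. If the 40S is lost, eIF6, which binds free 60S, offers a chain-independent comparison.

4. Map contacts by crosslinking mass spectrometry. Treat 0.4 μM complexes with 1 mM DSBU for one hour at 25 °C in 20 mM HEPES pH 7.5, 100 mM KCl, 5 mM magnesium acetate and 1 mM DTT. Search against all ribosomal proteins, co-purifying factors and the chain, and map both ends of each link. Missing links do not prove absent binding, so confirm that the chain crosslinks elsewhere, such as to uL29 at the tunnel exit, before giving them weight.

This pattern is established for one chaperone, nascent protein and protocol, and does not tell you whether Hsp70 engages the chain in cells. High salt does not always remove the small subunit: stalled E. coli ribosomes can remain intact. With other proteins, chaperones or washes, run the same checks rather than assuming the signal is clean. Assign the chaperone to the chain when you have positive evidence, such as length-dependent occupancy with direct crosslinks. If occupancy is flat and contacts map only to the ribosome, report probable ribosome-bound background.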